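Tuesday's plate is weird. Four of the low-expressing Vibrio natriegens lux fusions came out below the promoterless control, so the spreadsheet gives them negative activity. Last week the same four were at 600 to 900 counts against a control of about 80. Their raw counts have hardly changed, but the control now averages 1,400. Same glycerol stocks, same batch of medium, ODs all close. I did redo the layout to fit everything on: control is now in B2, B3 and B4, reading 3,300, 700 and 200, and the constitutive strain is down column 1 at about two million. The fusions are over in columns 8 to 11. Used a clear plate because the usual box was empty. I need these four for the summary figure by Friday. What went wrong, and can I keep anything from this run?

Light from the constitutive strain leaked through the clear plate into your control wells. The control falls from 3,300 to 700 to 200 with distance from column 1, and it takes less than 0.2% of two million counts to explain B2. Subtracting that inflated average made the fusions negative.

The ODs are usable, and the raw fusion counts are probably sound, since those wells were far from column 1 and agree with last week. The control readings and everything calculated from them have to go. Even B4 is well above its usual value, so don't use it alone.

I'd rerun, which is quick with V. natriegens:

1. Start cultures today, with three independent ones for each fusion and the control.
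2. Borrow an opaque white plate. Black also works, but gives fewer counts. If it has a solid bottom, read OD separately in a clear plate.
3. Put the constitutive strain on its own plate, or in a far corner with at least two or three empty wells between it and anything dim, since even white plates leak a little.
4. Place the promoterless control and medium blanks near the weak fusions, and keep last week's reader settings and harvest OD.

If you can only get clear plates, read the weak fusions and control with empty wells between them and no bright strains on the plate. To confirm the leak, put plain medium beside the constitutive strain in another clear plate and look for the same falloff.

If a rerun won't fit before Friday, use last week's data for the figure, with its own control and the true replicate number. Tuesday's raw counts are reassuring, but don't pool them or subtract last week's background from them, because counts from different plate types aren't directly comparable. Check any other results from Tuesday too, since the same subtraction will have lowered them all.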